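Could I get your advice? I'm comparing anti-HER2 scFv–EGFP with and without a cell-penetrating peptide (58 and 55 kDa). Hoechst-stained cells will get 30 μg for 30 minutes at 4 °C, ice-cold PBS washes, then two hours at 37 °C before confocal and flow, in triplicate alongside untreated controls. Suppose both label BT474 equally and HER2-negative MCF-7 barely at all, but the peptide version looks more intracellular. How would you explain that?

Your 30 μg doses contain about 0.52 and 0.55 nmol, a difference too small to matter. Assuming roughly 1 mL, that is 0.5 μM, well above typical scFv dissociation constants. A million BT474 cells carry only a few picomoles of HER2, so both proteins should approach saturation without running out. Endocytosis is largely stopped at 4 °C, so after washing you are following similar amounts of prebound protein.

Could EGFP itself stick to cells or carry the protein in? It would need to rival the binding to roughly a million receptors per cell, and should then label MCF-7 too. Those cells are barely labelled, and both constructs share the tag, so this doesn't explain your difference.

EGFP also dims in acidic compartments, losing about half its fluorescence near pH 6, which could hide internalised peptide-free protein. However, hiding enough to account for a clear difference should lower that construct's total signal. Equal flow signals after the chase argue against this being the main cause.

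I would conclude that the scFv determines which cells are labelled, while the peptide promotes uptake after binding. HER2 internalises slowly and recycles readily, so much of the plain construct stays at the surface over two hours. The tethered peptide is concentrated against the membrane and has ample time to promote endocytosis, which takes minutes. Flow counts surface and internal fluorescence together, so equal totals fit the different confocal patterns. Describe this as enhanced internalisation with HER2 selectivity retained, without claiming cytosolic delivery, since the protein may remain in endosomes.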